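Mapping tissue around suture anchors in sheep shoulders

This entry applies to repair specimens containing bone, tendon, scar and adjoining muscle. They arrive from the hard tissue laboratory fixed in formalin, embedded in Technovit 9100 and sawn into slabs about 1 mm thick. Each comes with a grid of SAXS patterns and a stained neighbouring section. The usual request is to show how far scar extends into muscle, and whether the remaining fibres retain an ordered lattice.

Most people would begin by labelling pixels as scar or muscle from the intensity at native peak positions. Both labels can fail here. This embedding can remove collagen's D-period peaks entirely, while the muscle reflections remain at roughly 1.4 times their usual q. An ethanol-only test piece is no guide, since that treatment tends to remove muscle peaks and leave collagen orders visible.

1. Scan unprocessed tissue from the same animal, plus a piece taken out immediately before embedding. The first shows whether muscle peaks existed at all, and the second helps locate any loss.
2. Divide the reference (1,0) and (1,1) positions by 0.7, because the lattice spacing contracts by about 30%. Typical starting values are 0.25 and 0.43 nm⁻¹.
3. Adjust these on summed equatorial sectors, where broad peaks are easier to see. Then fit each pixel with two Gaussians and a background, keeping position and width limits wide enough to accommodate the changes.
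4. Confirm that the centres differ by a factor near √3 and that the signal is perpendicular to the fibres. This guards against assigning a shifted muscle peak to collagen.
5. Sum meridional profiles where the stain shows tendon or scar, and inspect q = 2πn/D for D of 64–67 nm. Fit collagen only if peaks are present, using orders five and six to avoid the third order's overlap with muscle.
6. If they are absent, outline scar from the stain. Never report the absence as collagen loss or poor healing, because preparation alone can cause it.
7. Calculate d = 2π/q and state that processing has altered it, so that nobody mistakes shrinkage for pathology.

These expectations rest on very little material, all bovine, and the mechanism is unknown. Run a pilot slab at your working thickness first.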